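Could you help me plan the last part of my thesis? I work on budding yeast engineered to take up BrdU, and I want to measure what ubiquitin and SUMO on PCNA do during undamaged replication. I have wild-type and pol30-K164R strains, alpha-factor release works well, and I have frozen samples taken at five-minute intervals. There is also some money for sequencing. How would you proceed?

Most people would compare your two strains and credit the difference to modification. However, the substitution may impair PCNA itself, as it appears to in fission yeast. There, K164R slows bulk replication while rad18Δ barely does, and it lowers DNA-bound Polε while neither rad18Δ nor loss of the SUMO ligase Pli1 detectably does. Findings are mixed across labs, and SUMO is the main PCNA modification in your organism's undamaged S phase, so test this afresh.

1. Before spending on sequencing, build rad18Δ, siz1Δ and each deletion combined with K164R. Siz1 is your K164 SUMO ligase. These controls matter most.
2. Run all six strains together, scoring entry into S phase apart from progression through it.
3. Assign a phenotype to a modification only when its ligase deletion and K164R share it and their combination is no worse. Treat K164R-only defects as allele effects, remembering that single deletions cannot exclude redundant or other modifications.
4. Take wild type and the deletions forward. For each sample, calculate G, its BrdU dot-blot signal divided by the signal at completion.
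5. Sequence BrdU immunoprecipitates. In roughly 300 bp bins, divide depth-normalised counts by unreplicated input, multiply by G, and divide by the bin's fully replicated enrichment.
6. Fit each bin against G with a cumulative normal curve, and compare strains at 0.25, 0.5 and 0.75. This exposes local delays that totals hide. In fission yeast rad18Δ, late regions between origins lag while early origins do not.
7. Check origin usage in hydroxyurea. Then look for the other fission yeast signs of lost ubiquitylation, namely less chromatin-bound PCNA late in S phase and more single-stranded gaps by S1 digestion.
8. Verify ubiquitylation in denaturing extracts, since native ones lose it.

If you only have time for your existing pair and the mutant is slow, report a probably hypomorphic allele that impairs replication.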